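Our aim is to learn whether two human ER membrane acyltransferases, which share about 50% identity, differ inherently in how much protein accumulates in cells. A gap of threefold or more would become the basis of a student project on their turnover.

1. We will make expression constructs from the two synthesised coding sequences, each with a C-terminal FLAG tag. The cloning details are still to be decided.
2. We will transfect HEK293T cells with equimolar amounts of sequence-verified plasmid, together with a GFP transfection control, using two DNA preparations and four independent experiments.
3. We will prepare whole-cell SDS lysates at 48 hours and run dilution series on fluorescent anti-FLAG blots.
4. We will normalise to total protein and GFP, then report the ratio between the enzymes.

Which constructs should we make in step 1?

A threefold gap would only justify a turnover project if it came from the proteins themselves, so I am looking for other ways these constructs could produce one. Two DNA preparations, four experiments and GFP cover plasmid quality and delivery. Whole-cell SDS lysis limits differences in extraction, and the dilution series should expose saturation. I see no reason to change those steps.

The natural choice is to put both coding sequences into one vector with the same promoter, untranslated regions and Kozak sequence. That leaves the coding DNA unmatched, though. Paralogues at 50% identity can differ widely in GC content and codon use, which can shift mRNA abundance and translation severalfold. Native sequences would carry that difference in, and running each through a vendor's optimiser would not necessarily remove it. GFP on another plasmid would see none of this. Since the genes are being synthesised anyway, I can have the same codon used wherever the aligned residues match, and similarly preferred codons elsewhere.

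Even after that recoding, about half the codons will differ, so I have to ask whether one vector would treat the two messages alike. Its 5′ untranslated region might pair with one coding sequence and bury the start codon while leaving the other accessible. The first enzyme would then look inherently scarce when it was merely a poor fit for that vector. I cannot say how likely this is, but neither GFP nor repeated transfections would expose it, and two more plasmids cost little beside a misdirected student project.

I would clone both codon-matched sequences into each of two vectors, chosen because their transcribed sequences upstream of the start codon differ substantially. All four constructs would share the same Kozak sequence, linker and C-terminal FLAG, and would be transfected in parallel. The turnover project goes ahead if a gap of threefold or more runs in the same direction in both vectors. If the enzymes reach similar levels in either one, I would not call the difference inherent.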